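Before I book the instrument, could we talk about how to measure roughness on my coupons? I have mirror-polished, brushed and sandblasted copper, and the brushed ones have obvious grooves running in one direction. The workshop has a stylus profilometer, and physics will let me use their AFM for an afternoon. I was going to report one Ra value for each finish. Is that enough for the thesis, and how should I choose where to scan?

One Ra per finish isn't quite enough, because grooves and pits can give the same value. Report Ra, Rq and Rz as means with standard deviations, add Rsk to distinguish peaks from valleys, and show a representative profile.

Use the stylus for all three finishes, ideally on three coupons each. Choose five positions beforehand, such as the centre and four surrounding points, keeping traces 2 mm from the edges. On brushed coupons, measure perpendicular to the grooves for your main value and report parallel traces separately. Average within each coupon, then treat coupons as your replicates.

Start with a 0.8 mm cutoff and 4 mm evaluation length, which suit Ra between 0.1 and 2 µm. Use 2.5 mm and 12.5 mm if the sandblasted finish is rougher, and 0.25 mm and 1.25 mm if the mirror is smoother. Record these settings and the tip radius.

Spend the AFM afternoon on the mirror finish, which may be near the stylus noise floor. Try 20 µm square tapping-mode scans at three positions per coupon. Sandblasted copper may exceed the vertical range. Report AFM results separately, since they cover different length scales.

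The stylus can scratch copper, so use spare coupons from the same batch, or an optical profilometer if you need to reuse them.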